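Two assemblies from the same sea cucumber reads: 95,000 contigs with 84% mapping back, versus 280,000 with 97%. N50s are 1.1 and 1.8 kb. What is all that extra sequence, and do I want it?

Most of it is probably alternative isoforms, separately assembled alleles (sea cucumbers are highly heterozygous), retained introns and weakly expressed fragments. Redundancy alone wouldn't raise mapping by 13 points, though, so the smaller assembly lacks something, perhaps UTRs, real genes or abundant rRNA. The higher N50 may just reflect repeated long isoforms.

Run BUSCO with the metazoan set on both, then identify the contigs that attract the reads the smaller assembly misses. If completeness rises, keep the larger one, cluster with CD-HIT-EST at 95%, and group transcripts with Corset for expression analysis. If completeness is similar and the extra reads are mainly rRNA, microbial or noncoding, the smaller one is fine for protein-coding work.

If you also score them, RSEM-EVAL tends to favour complete but redundant assemblies and TransRate lean ones. This varies, so check both scores against complete and duplicated BUSCOs.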